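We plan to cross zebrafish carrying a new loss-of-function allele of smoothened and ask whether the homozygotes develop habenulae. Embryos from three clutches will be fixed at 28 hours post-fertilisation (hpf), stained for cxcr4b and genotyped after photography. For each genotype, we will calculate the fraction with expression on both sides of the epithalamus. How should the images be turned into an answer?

Shift the cxcr4b fixation to 36 hpf, and score the lateral habenular domains separately from the pineal. The procedure follows from what contributes to each image.

1. Begin with the sources of colour. At 28 hpf, the visible signal is the sum of two patches flanking the midline and any emerging habenular expression. The patches are probably projection neurons of the pineal.
2. Consider a wild type. Its recognisably habenular contribution is zero or a few left-sided cells, so a score for bilateral expression really records the patches.
3. Consider a mutant. The patches persist in smo b641, so mutant and sibling can earn the same score. You cannot assume that a new allele will escape this problem.
4. Choose an age when controls have something to lose. At 36 hpf, wild types have robust lateral domains, whereas nearly all smo hi229 mutants lack them. An ordinary single-probe stain shows that difference.
5. Exclude other reasons for a blank. An immature embryo can lack signal, so use stage-matched siblings and require habenular labelling in them. A failed stain also gives a blank, so require eye cxcr4b in every test embryo, accepting that mutants may be paler.
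6. Calculate the outcome. Because loss can be incomplete, grade embryos as normal, reduced or absent. For each genotype in each clutch, the affected fraction is the number graded reduced or absent divided by the number with a valid stain.
7. Test for neurons. Since cxcr4b reports progenitors, stain clutchmates for brn3a at 48 hpf, with the tectum as the staining control. Do this even if cxcr4b looks normal.

These stains reveal a defect without telling you whether progenitors failed to arise or were later lost. Call the allele disruptive if its affected fraction clearly exceeds that of siblings at 36 hpf and habenular brn3a is also reduced or missing.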